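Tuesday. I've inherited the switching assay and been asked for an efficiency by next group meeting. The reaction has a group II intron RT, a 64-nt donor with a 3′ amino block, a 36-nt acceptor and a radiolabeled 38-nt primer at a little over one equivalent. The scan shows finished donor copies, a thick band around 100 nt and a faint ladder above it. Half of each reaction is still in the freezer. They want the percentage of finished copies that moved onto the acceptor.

It's tempting to call that band donor plus acceptor, but what else makes 100 nt? Spare primer starting at the donor's end would give 38 + 64 = 102. A jump into the middle of another donor could land there too, and the block won't reliably stop even end entry. So I need sequences.

I'll rerun the frozen material, measure intensity I for each longer region and cut them all out. Amplifying through a ligated adapter will keep the acceptor-free molecules visible. From about 100 independent reads per slice, I'll get c, the fraction with a properly primed, finished donor copy, and a, the fraction of all reads where that copy carries on into acceptor.

My answer will be 100 × Σ(I × a) / [U + Σ(I × c)], where U is the 64-nt band plus its non-templated shoulder.

That weighting isn't validated, and PCR could skew it, so I want a no-acceptor lane as a rough cross-check, especially at 100 nt. If the reads come late, I'll present the gel fraction as an upper bound.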